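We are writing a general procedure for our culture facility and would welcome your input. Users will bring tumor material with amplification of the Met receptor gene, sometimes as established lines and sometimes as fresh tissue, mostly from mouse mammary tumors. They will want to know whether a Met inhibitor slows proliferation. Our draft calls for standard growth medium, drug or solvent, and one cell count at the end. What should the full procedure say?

Have it establish whether each culture needs hepatocyte growth factor (HGF), the ligand that activates Met. In one line from a mouse mammary tumor that recurred after oncogene withdrawal, amplified cells still require HGF to proliferate, and the Met inhibitor crizotinib suppresses that growth. Your draft would leave such cells idle and could miss their sensitivity. Results conflict between labs and the frequency of this need is unsettled, so users should check their own material.

1. Split fresh tissue at first plating between media with and without HGF. For mouse mammary cells, use DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL epidermal growth factor and 5 µg/mL insulin. A workable HGF dose for the supplemented half is 250 ng/mL. Verify the amplification in the cells that grow out.

2. For any line entering the assay, wash off residual HGF, seed replicate wells and count at the outset. An endpoint alone cannot show whether the controls grew.

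3. Assign four treatments: solvent, 500 nM crizotinib, 250 ng/mL HGF with solvent, and HGF with crizotinib.

4. Recount after three days. Calculate doublings as log2(final count/starting count).

5. Compare the solvent groups with each other to assess the need for HGF. Then compare each crizotinib group with the solvent group at its own HGF level.

Exempt lines already shown not to respond to HGF, along with amplified lines already known to grow and respond to Met inhibitors without it. Those go straight into ordinary medium.

For the rest, let the controls determine what happens next. When neither grows, correct the culture conditions before making any call on resistance. When they grow equally well, leave HGF out and use the standard assay. When HGF gives only a boost, continue testing drugs in both media. When growth depends on HGF, keep it in the medium and report the inhibitor's effect in its presence.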